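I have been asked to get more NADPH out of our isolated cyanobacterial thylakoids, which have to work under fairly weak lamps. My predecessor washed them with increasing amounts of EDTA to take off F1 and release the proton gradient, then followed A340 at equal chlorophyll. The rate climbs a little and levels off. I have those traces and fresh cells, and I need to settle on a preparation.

Above all, I need to give the membranes their phycobilisomes back before comparing rates. EDTA takes these antennae off along with F1, so under weak lamps the lost light capture cancels much of the benefit. If I simply picked the start of the plateau, I might settle for an extra third when about double is available. Matching chlorophyll won't protect me, since phycobilisomes contain none.

I'll purify them first, on a sucrose gradient in 0.8 M potassium phosphate. Then I'll strip membranes in 10 mM EDTA for an hour at 4 °C, sonicate on ice, and wash twice into 10 mM MgCl₂. Stripped and control samples will both get about 18 µg phycocyanin and 9 µg allophycocyanin, as whole phycobilisomes, per 5 µg chlorophyll in 1 mL. After 20 dark minutes at room temperature, I'll pellet and assay them, raising the antenna dose until it stops helping.

My target is the rate of reconstituted, unstripped membranes with 2 mM ADP and 5 µM FCCP. Less EDTA might reach it too, so I'll check that.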